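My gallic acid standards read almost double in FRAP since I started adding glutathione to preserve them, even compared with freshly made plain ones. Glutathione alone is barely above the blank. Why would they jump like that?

The glutathione is most likely inflating your gallic acid's signal during the assay, and about a twofold molar excess can be enough to double it. Glutathione reduces the FRAP iron complex very slowly at pH 3.6, which explains its low reading alone. Once iron has oxidised gallic acid to a quinone, however, glutathione may reduce it back or add to it, giving products that reduce more iron, though the exact chemistry is uncertain. The extra colour needs both compounds, so subtracting a glutathione blank won't correct it. Better preservation can't explain the jump, since your fresh standards read lower too.

You can check in one plate by adding increasing amounts of glutathione to fresh gallic acid just before the assay, say 0, 0.5, 1, 2 and 5 molar equivalents, each with its own blank. A signal that rises with the dose, without any storage, shows that the effect arises in the assay.

I'd leave the glutathione out. Make a 1 mg/mL gallic acid stock in 10% ethanol, keep it dark in the fridge for up to a week or freeze single-use aliquots, and dilute working standards daily. Avoid neutral or alkaline diluents, which speed oxidation, and don't substitute other thiols, ascorbate or sulfite, which also interfere.

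Any samples calculated against the glutathione standards will have come out at roughly half their proper value. Don't just double them, because the bias can vary along the curve. Rerun them, or recalculate from a plain curve if you have one run under the same conditions.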